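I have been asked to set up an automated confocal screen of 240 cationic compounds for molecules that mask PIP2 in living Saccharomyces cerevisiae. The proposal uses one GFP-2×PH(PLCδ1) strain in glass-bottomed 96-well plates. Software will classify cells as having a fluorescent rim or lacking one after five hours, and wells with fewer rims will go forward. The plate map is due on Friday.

What would a real hit look like? Neomycin can disturb PIP2 signaling while leaving these rims intact, probably because the reporter shields the lipid. As proposed, my screen could discard anything that behaves similarly.

I therefore want cells with less PIP2 to spare. Galactose-inducible myristoylated p110α should provide them by turning some into PIP3. My first plate will establish that window: raffinose cultures, 2% galactose for five hours, and induction adjusted until the fraction with rims is intermediate. I won't use the CAAX version, because nearly rimless controls would hide hits too.

Every compound then goes onto active and kinase-dead strains, with matching vehicle wells. My score will be (vehicle minus treated rim percentage with active enzyme) minus (the same difference with dead enzyme). Positive scores go forward, as do compounds that strip both strains, since strong binders may need no help.

I'll retest hits for selective growth inhibition in reporter-free cells expressing the milder, soluble p110α. The logic comes from a single compound, so I'll check the plate format with neomycin first. Calling any hit a sequestrant will also require total PIP2 measurements.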